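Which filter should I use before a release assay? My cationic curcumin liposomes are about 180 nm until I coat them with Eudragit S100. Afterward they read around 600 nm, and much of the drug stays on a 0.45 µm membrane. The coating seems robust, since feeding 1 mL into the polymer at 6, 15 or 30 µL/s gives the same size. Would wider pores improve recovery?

Wider pores may just pass aggregates into your assay. All three feeds are slow, probably letting coated, negative vesicles attach to incoming positive ones, so their agreement proves little. Before changing filters, shoot the milliliter into excess S100 at 1000 rpm, both over four seconds and all at once. Compare size and polydispersity with your usual feed across repeat batches. If clusters persist, move the polymer concentration down as well as up, because scarce polymer causes clumping but more is no guaranteed cure. Then recheck recovery with your best preparation.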